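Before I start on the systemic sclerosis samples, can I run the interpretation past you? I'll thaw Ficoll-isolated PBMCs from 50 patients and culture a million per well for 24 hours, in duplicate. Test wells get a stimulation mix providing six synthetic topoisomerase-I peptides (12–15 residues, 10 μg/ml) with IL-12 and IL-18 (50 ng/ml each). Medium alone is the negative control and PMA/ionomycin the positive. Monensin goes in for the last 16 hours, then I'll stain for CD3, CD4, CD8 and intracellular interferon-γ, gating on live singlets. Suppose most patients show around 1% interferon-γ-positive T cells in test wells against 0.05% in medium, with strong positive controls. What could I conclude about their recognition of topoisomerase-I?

Consider what a memory T cell meets in your test well. From the first minutes it is bathed in IL-12 and IL-18, which together induce interferon-γ without any T-cell receptor engagement. It has eight hours to respond before monensin, then sixteen to accumulate cytokine. MAIT cells, γδ cells and some conventional memory cells all do this, and all pass your CD3 gate. Together they commonly make up several percent of T cells, so they could readily supply your entire 1%. Cells in medium never receive that signal, and PMA/ionomycin only shows that they can respond.

Might the peptides themselves stimulate regardless of sequence? Clean short peptides at 10 μg/ml rarely do, and that effect is unlikely to approach a twentyfold rise. The cytokines are the much stronger explanation.

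You could conclude that the cells respond to the mix, but nothing about topoisomerase-I recognition. I would expect a similar result with the peptides left out, including in healthy donors. Before using the patient samples, add IL-12/IL-18 alone with matched solvent, and peptides alone against solvent and irrelevant peptides. Make the cytokine-free comparison your primary readout, since rare specific cells could disappear into a 1% background. A peptide-dependent CD4 response blocked by anti-HLA class II would support recognition.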